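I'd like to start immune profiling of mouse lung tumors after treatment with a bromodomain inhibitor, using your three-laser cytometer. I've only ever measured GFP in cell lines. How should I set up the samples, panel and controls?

Start with a practice run on one tumor-bearing lung and a spleen, then use six mice per group. Perfuse, mince and digest in collagenase IV (1 mg/mL) with DNase I (50 micrograms/mL) for 30 minutes at 37°C. Filter, lyse red cells and Fc block one to two million cells.

Assuming violet, blue and red lasers, try fixable aqua viability dye, CD45 FITC, CD3 PE-Cy7, CD4 BV421, CD8 APC, CD11b PerCP-Cy5.5, Ly6G APC-Cy7 and Siglec-F PE. Confirm our filters before ordering, and titrate each antibody. If your tumors express GFP, move CD45 off FITC.

Bring single-stained compensation beads, partly heat-killed cells for the viability control, fluorescence-minus-one controls and unstained lung, since alveolar macrophages autofluoresce strongly. Add counting beads and treated spleens, because bromodomain inhibitors can reduce lymphocytes systemically.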